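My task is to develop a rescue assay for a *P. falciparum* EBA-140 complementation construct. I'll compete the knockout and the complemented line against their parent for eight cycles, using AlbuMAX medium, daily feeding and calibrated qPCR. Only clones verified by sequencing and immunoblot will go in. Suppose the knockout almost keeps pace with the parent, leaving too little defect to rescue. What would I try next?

Most people would suspect an incomplete knockout, but the sequencing and immunoblot will already have excluded that.

What strikes me is that all my comparisons share one growth environment. The disadvantage of lacking a gene can be slight in one setting and severe in another, so a narrow gap may say as much about my conditions as about the protein. More wells would only measure that narrow gap more precisely.

For me, the shared condition to question is the supplement. If AlbuMAX keeps the knockout close to the parent, a working construct and a useless one will look much alike, and I might discard a good line. EBA-140 loss can behave in just this way, with a cost near the detection limit in AlbuMAX that grows about ninefold in human serum. This is unexplained, and the figure rests on little evidence, so I shouldn't count on the same margin.

Next, then, I'd run both competitions in both media at once, using 10% non-immune, blood-group-compatible serum and 0.5% AlbuMAX II in a common base with matched erythrocytes. All three lines would first spend two cycles separately in each. I'd start replicate wells with equal numbers of rings, sample every 48 hours, and estimate each cost from the decline in log odds. If serum exposes a defect and the construct works, the knockout should fall away there while the complemented line holds its share. I'd confirm that with a second serum pool and erythrocyte donor.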